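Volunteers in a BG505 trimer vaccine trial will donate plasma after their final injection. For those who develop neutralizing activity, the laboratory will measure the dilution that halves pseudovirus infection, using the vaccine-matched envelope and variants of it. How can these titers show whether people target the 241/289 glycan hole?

Most analysts would first add glycan 289 with P291S and attribute the lost titer to the hole. Consider what that loss contains. If antibody contributions roughly add, the ratio of mutant to parent titer approximates the share of activity that survives. The missing share includes every antibody impaired, wherever it binds. In guinea pigs, that includes some C3/V4 antibodies. In humans this remains a possibility to check.

One ratio cannot separate two contributions, so we need mutants that affect them differently. Calculate ratios for S241N, P291S and T465N separately, and for changes at 339, 363, 392, 357–360 and 396. Use duplicates and a VRC01 control, treating ratios below 0.5 as losses.

Low 241 and 289 ratios with C3/V4 ratios mostly preserved support the hole. Low 339/392 ratios suggest C3/V4, and both sets together may indicate a mixture. The same logic limits every single ratio: 357–360 and 396 also register C3/465 antibodies, T465N registers several macaque specificities, and S241N registers some fusion-peptide antibodies.

Classify each volunteer from all the ratios, and take apparent hole responders forward to structural mapping.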